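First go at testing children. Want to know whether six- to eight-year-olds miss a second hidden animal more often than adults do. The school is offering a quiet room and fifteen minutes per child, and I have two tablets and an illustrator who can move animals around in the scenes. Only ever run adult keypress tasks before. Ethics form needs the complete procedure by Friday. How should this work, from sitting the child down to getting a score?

Make it a tapping game. With parental consent already collected, ask the child's agreement and explain that they can stop whenever they like. Say, "Each picture may have no animals, one or two. Tap all you find, then tap the star." Promising an animal can keep people searching until their first find, raising single-animal accuracy and exaggerating the second-animal drop. Give four practice scenes with feedback, one empty, repeating once if needed.

Run 24 scenes, half with two animals, plus three empty ones, capped at 20 seconds each, with a halfway break. Circle every tap, praise only effort, and stop at fifteen minutes or any distress. Everyone gets a sticker.

Have the illustrator make each animal scene with a hard animal alone and with an easy one added, counterbalancing versions across children. Score detection of the hard animal alone minus its detection when the easy one was found, report both rates, and compare with adults tested identically. Include a five-child difficulty pilot in the application, also checking that children will tap the star after finding nothing.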